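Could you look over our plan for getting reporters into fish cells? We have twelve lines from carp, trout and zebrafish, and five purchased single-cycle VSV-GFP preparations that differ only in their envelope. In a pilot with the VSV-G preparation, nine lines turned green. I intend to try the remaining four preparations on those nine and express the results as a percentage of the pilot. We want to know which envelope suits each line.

Put the three dark lines back in and give them all five preparations. If any envelope reproducibly beats that line's dose-matched, envelope-free wells, the line supports the core and belongs in your comparison. Your pilot cannot distinguish cells that silence the core from cells that merely exclude VSV-G, and the latter may admit another envelope very well.

Skip the percentage of pilot, too, as it flatters every envelope wherever VSV-G enters badly. Plate equal cell numbers, dilute until the response is unsaturated, and turn the green fraction p into m = −ln(1 − p). Subtract background m and divide by stock volume to get T. Report log10(T_line/T_reference) for each stock against a fixed susceptible line.

Look again at 72 hours or later, particularly in cool cultures. Give remaining negatives as upper bounds, and call wholly negative lines unresolved.

Support for this approach comes from a handful of lines and replicating VSV, so it cannot promise you a working envelope. If just one succeeds, verify it by antibody blocking.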